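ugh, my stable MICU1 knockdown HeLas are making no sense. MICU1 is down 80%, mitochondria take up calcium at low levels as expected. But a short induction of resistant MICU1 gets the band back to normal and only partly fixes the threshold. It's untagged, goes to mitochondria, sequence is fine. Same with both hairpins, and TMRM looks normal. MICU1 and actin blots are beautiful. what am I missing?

Probably MICU2. It needs MICU1 for stability, so stable knockdown often depletes both, and a short induction may restore MICU1 before the gatekeeping dimer rebuilds.

Blot your existing control, knockdown and rescue lysates for MICU2, since its mRNA can look normal. A nonreducing gel of fresh, NEM-treated samples should show the dimer near 100 kDa. If MICU2 is low, induce for three to four days or coexpress it, then retest the threshold.

If it's normal, immunostain for uneven induction, because a normal band can hide unrescued cells that still take up calcium. Sorting or cloning should fix that. Failing that, blot EMRE and MCU, since extra channels could outnumber the restored gatekeepers. Titrating MICU1 higher or switching to acute knockdown would get around that adaptation.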